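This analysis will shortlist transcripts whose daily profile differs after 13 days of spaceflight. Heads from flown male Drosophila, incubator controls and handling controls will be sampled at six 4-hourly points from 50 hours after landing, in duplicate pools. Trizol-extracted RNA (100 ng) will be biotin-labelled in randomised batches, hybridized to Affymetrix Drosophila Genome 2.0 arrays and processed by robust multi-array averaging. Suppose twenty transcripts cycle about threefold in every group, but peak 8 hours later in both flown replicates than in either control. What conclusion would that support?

Let's start with what the sampling can resolve. Six points at 4-hour spacing cover one daily cycle, and an 8-hour shift moves the peak by two full intervals. With a threefold rhythm, that puts the flown peak where the controls are already well on their way to the trough.

Could the arrays create this? Hybridization and robust multi-array averaging can compress fold changes, but we are comparing each probe set with itself across time. A response that rises with abundance keeps the peak in the same place, even if it is nonlinear. To move it, we would need errors approaching twofold or more, arranged by time point and repeated in both flown pools. Ordinary array noise for well-detected transcripts is much smaller, and randomised labelling makes such a patterned batch effect unlikely.

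We should also ask whether handling explains it. The handling controls peak with the incubator controls, so the handling they reproduce does not. However, we are sampling roughly two to three days after landing, so the comparison includes launch, re-entry and recovery as well as time in orbit.

We can conclude that these twenty transcripts remain rhythmic at similar amplitude but peak about 8 hours later in the flown flies, with timing resolved to within a few hours. They belong on the shortlist as having a spaceflight-associated phase shift present after return. That result alone would not single out microgravity or establish that the whole clock has shifted.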